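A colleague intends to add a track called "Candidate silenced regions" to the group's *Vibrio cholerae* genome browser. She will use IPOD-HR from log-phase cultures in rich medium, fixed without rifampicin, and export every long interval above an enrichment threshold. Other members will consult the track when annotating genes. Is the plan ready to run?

The export needs widening. Under these conditions, in one or more *V. cholerae* strains, some quiet, AT-rich regions overlapping H-NS sites stay below zero over long distances. Her threshold would leave them blank, and users would overlook them.

She should call extended depleted intervals too, and view each replicate before polymerase subtraction, together with input and polymerase tracks. An interval qualifies as a candidate when its depletion repeats, its input coverage is good and its polymerase occupancy is low. Release the annotation as two tracks, one for positive domains and one for the negative domains that qualify.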